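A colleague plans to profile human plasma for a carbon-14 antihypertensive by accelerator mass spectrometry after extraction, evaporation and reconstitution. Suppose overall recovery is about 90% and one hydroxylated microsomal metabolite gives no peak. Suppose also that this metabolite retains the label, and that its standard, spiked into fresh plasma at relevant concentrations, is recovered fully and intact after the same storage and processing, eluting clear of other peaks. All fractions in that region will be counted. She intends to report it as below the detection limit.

A hasty report would turn an empty stretch of chromatogram into "this metabolite is not formed", or would cite 90% recovery as proof that nothing was missed. The first ignores the detection limit, and the second confuses recovery of label with survival of individual compounds.

The second error matters when a metabolite is unstable or its stability is unknown. An unstable hydroxylated metabolite can be missing from a radioprofile while LC-MS detects it in fresh plasma, with loss during preparation the likeliest reason. Such cases call for comparing a short cold preparation with the full one and trying fresh aliquots.

Here, the standard comes through the same storage and processing fully and intact. The metabolite is therefore neither turning into something else nor staying in the unrecovered tenth. It carries the label, has no neighbouring peak to hide under, and elutes where every fraction will be counted, so fraction selection cannot bypass it. Her reading is sound, and she can follow the routine steps.

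1. Pool and process the plasma under the conditions used for the standard, so that its stability result applies.
2. Record overall radioactivity recovery as a general measure of performance.
3. Locate the metabolite's elution window with the standard, and count those fractions along with matching blanks.
4. Calculate the detection limit for that window from the background, and convert it to a plasma concentration using the specific activity and the volume of plasma represented.
5. Quantify the visible peaks as usual, with no adjustment for conversion from this metabolite.
6. State the limit in the report, together with the evidence for stability, extraction and separation.

A further workup comparison or a dedicated assay is unnecessary for this conclusion. Approve the plan, and report the metabolite as below the stated detection limit in pooled plasma.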